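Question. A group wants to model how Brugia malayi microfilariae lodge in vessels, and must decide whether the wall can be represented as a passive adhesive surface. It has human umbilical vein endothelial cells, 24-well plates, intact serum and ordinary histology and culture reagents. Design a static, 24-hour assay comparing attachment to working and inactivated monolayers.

Model answer. The passive reference has to be manufactured, and whatever stops the cells may do other things too. A reference that itself encourages the measured response takes away part of the true effect when subtracted. Immune cells in collagen illustrate this: a supposedly uniform attractant control can still produce outward drift, possibly because the gel adsorbs attractant, and subtracting that drift understates directed migration.

Here the tempting way to stop the cells is aldehyde fixation, which can make endothelium bind at least ten times as many microfilariae, for reasons still unproven. Any active contribution would be swamped, and the model would be given a wall that is far too sticky. Not every laboratory sees this, so the group should check with fixed wells, interpreted only as a modified surface.

The passive reference should be unfixed and metabolically inhibited. Titrate sodium azide to the lowest dose that inactivates cells while preserving confluence, treat for two hours at 37°C, and wash five times in warm saline buffer. Run live, azide-treated and coated cell-free wells in the same serum. Verify inactivity and coverage at the start and end, along with normal worm movement. Across independent experiments, accept a passive wall only if the 90% confidence interval for the azide-to-live ratio lies within a preset margin.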